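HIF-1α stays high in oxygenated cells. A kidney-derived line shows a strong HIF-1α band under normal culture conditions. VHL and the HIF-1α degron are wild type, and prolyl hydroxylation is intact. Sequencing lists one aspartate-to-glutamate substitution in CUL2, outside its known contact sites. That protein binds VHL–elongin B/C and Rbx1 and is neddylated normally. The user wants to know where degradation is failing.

Keep CUL2 under suspicion. A conservative scaffold substitution can spare assembly while weakening substrate capture, which those checks never measure. Express vector, wild-type CUL2 or variant at matched levels, briefly inhibit the proteasome to equalize HIF-1α, and compare HIF-1α recovered per unit of immunoprecipitated VHL. Then deplete CUL2 and VHL separately in this line and several wild-type lines, verifying knockdown. Reduced binding, together with HIF-1α rising only in the controls, implicates the variant. This mechanism has thin support, drawn from CUL3, so confirm it by restoring wild-type CUL2.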